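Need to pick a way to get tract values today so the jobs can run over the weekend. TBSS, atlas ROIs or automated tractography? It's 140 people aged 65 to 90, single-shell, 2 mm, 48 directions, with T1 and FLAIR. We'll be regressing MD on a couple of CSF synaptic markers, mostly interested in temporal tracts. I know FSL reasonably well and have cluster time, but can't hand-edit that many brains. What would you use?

I'd use automated tractography with FSL's XTRACT. It needs no hand-editing, covers the uncinate, inferior longitudinal fasciculus and temporal cingulum, and accommodates atrophy better than atlas ROIs.

After eddy and distortion correction, run dtifit, bedpostx (GPU if available) and nonlinear registration, then XTRACT in native space on just those tracts. Threshold the normalized maps at about 0.001, exclude CSF using the T1, and extract median MD. Covary for age and sex, then check sensitivity to FLAIR lesion volume. Distrust the fornix, which is badly CSF-contaminated.

Queue SynthSeg too, and report each marker's slope with and without head-size-adjusted ventricular volume. Large ventricles may both dilute CSF proteins and inflate MD, mimicking a biological link, though adjusting can also remove real signal.

Test two brains today, including your most atrophic, and generate overlay snapshots for Monday's QC.

Without GPUs, TractSeg is a much faster alternative. TBSS is better for a whole-brain search, and eroded JHU ROIs are a quick fallback if tracking fails.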